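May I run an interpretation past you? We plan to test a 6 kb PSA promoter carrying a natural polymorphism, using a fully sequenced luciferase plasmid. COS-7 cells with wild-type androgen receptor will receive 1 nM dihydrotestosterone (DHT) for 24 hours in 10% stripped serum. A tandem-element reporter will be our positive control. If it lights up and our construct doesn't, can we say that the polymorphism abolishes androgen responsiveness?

A cloning error would be the usual suspect, but full sequencing disposes of it.

What concerns me is letting a dose validated on one target deliver a verdict on another. Thresholds differ, and a working system below its own looks just like a broken one. The biotin pulse that labels neighbouring proteins in cell lines, for example, can leave primary T cells blank, though they label with a larger, longer dose.

Your tandem reporter is the accommodating cell line, and PSA may be the T cell. You could credit the polymorphism with silence that the ordinary promoter shares.

Under your conditions, ordinary PSA can be barely induced at 1 nM and strongly induced at 10 nM, while tandem elements already perform well at the lower dose. DHT's high affinity won't tell you where a given promoter starts responding. This isn't seen uniformly across labs, so establish it yourself.

Run the reference and polymorphic promoters together with vehicle and 1, 2, 3, 5, 10, 30 and 100 nM, plus receptor-free controls. A curve shifted to higher doses means reduced sensitivity. Reserve "abolishes" for a construct that stays flat throughout while the reference responds.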